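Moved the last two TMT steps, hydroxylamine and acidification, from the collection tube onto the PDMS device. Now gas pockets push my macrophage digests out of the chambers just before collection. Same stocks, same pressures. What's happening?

The likeliest cause is hydroxylamine meeting acid inside PDMS. The sequence is fine in a tube, but on the device, hydroxylamine followed by formic acid can produce bubbles and darken the channels. The hydroxylamine may be decomposing, though the mechanism is uncertain.

To keep both steps on the device, quench with Tris, whose amine consumes leftover TMT. Add 200 mM Tris at pH 8 to about 50 mM final, checking that the chambers have room. Shake for an hour, since mixing on a chip is slow, then acidify. Otherwise, go back to your tube workflow, with 0.2 to 0.5% hydroxylamine for 15 minutes, then acid to pH 2 to 3.

If your buffer is TEAB, acid also releases CO2 from it, but you can normally keep it. If bubbles persist with Tris, you have two options:

- Replace TEAB throughout with 50 to 100 mM HEPES or EPPS at pH 8.5. This removes the CO2 source, although you will need C18 cleanup afterward.
- Lower TEAB to 20 to 50 mM, counting any in the quench, and add dilute acid slowly. Keep the outlet closed and hold modest pressure, below what the valves can seal, until bubbles dissipate through the PDMS. Confirm that labeling efficiency holds up.

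Before using more macrophages, run a cell-free chip with each quencher and pause after each addition. Bubbles with hydroxylamine but not Tris confirm the cause, and they may only appear when you release the pressure for collection. Bubbles that travel in from an inlet, or appear before the acid, suggest air in the newly used lines. Dead-end prime those against closed valves until the air is gone. The quench is what prevents cross-labeling, so also check that unlabeled peptide added after the Tris incubation stays untagged.

Treat ratios from the affected runs cautiously, because uneven expulsion can look like biological differences between chambers.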